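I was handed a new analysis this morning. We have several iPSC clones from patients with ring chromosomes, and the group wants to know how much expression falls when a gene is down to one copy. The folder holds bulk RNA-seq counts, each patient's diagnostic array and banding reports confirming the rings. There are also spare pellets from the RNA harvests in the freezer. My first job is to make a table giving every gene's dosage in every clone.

What catches my eye is that all the arrays predate reprogramming. Rings can tangle and break after sister chromatid exchange, so a clone may have shed much of the chromosome even if the fibroblasts never changed. The banding cannot reassure me, because it sees only dividing cells and says little about what a ring contains. If I copy the diagnostic breakpoints, I could be wrong by a whole copy for hundreds of genes.

So those spare pellets matter more than anything in the folder. I need one for every clone, since a stable clone cannot vouch for its siblings.

1. I will confirm that each pellet shares a harvest with its RNA. I prefer early passages, although even passage five can be altered.
2. I will have the DNA run on a copy-number array with SNP probes and set each profile beside the patient's.
3. I will turn each segment's log2 ratio L into mean copies, C = 2 × 2^L, judging noise and signal compression from regions of known dosage. For a simple one-copy loss, about 2 − C of the cells are affected.
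4. I will enter one or two only where C fits within noise. Intermediate values stay continuous or get dropped, and gains get their own flag.
5. I will check heterozygosity. If it has vanished along a two-copy chromosome, the cells have lost the ring and duplicated the normal homologue, restoring even the deleted ends. I will also scan the other chromosomes, especially for trisomy 12 or 17.
6. I will reread the metaphase counts. Marker chromosomes would suggest fragmentation, though their absence would not rule it out. In a conflict, the matched array decides bulk dosage.

What if a pellet fails? That clone's labels stay provisional. Runs of low expression with allelic imbalance could warn me of losses, but that check is unvalidated, and using expression to assign dosage would make our test circular.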